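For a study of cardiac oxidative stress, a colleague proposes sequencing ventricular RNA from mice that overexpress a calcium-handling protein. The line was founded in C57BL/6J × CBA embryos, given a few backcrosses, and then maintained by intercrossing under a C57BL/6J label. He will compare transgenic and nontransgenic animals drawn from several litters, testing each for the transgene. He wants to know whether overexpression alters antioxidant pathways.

The hybrid founders and brief backcrossing are what stand out. C57BL/6J has a partial deletion of the mitochondrial redox gene Nnt, and this pedigree gives an intact copy a way to persist. Intact Nnt is known to occur in Jackson-derived K18-hACE2 mice, another line with mixed founders, and the check is cheap enough to make here too.

Typing only the transgene leaves that variation unseen. If intact Nnt happened to be commoner in one group, he could credit the calcium-handling protein with a background difference in the very pathways he is studying.

He should test the breeders with a PCR that distinguishes deleted from intact Nnt, running known examples of both as controls. Litters from two deletion homozygotes can be recorded as deleted. Wherever the allele is segregating, he should type every experimental mouse, using the DNA already collected for the transgene assay.

He should then lay out genotype by litter and transgene status. If all are deleted, his planned analysis stands. If Nnt varies independently of the transgene, he should add it as a covariate, and if the two coincide, he should report that their effects cannot be separated.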